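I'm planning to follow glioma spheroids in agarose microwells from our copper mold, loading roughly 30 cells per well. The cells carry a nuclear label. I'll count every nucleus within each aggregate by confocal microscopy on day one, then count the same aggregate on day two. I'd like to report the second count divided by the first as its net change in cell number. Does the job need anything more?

Cells put into a well don't necessarily all join its spheroid. Copper-cast agarose can leave roughly a tenth to a half on the walls for days, which matters whenever the seeded number stands in for the starting number.

My denominator, though, is a direct count of nuclei in the aggregate. Any cell sitting on a wall, for whatever reason, is already excluded, and the 30 never enters my calculation. Subtracting wall cells would remove them twice. I'll describe 30 as the number seeded and divide the day-two count by the day-one count as intended.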